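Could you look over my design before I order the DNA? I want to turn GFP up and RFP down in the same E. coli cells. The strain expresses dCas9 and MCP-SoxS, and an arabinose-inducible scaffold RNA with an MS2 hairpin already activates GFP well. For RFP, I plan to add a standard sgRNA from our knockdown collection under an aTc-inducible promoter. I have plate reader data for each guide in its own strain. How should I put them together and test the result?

Rebuild the RFP guide on the same MS2 scaffold as the GFP guide before you combine them.

Both guides need dCas9, and a plain sgRNA appears to capture it more effectively than a scaffold RNA (scRNA) does. Your planned design could therefore lose much of its GFP activation when you add aTc. This can happen even if the sgRNA has no target, and your separate strains cannot reveal it.

1. Use one scaffold for both guides, such as the b2 scRNA with a single 3′ MS2 hairpin. This is the change that matters most.
2. Keep the GFP site about 81 bases upstream of the transcription start, and aim the RFP guide downstream of its promoter. A complex bound there still represses, even though it recruits SoxS. Confirm this at your chosen site.
3. Supply enough MCP-SoxS for two guides. Watch uninduced GFP as you adjust it, because modelling suggests that background rises along with activation.
4. Express both guides moderately from tight promoters, since matched guides can still saturate dCas9.
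5. Read both colours with no inducer, arabinose alone, aTc alone and both inducers.
6. Repeat those conditions with a control in which the repressing guide has no binding site. Adding aTc should leave GFP activation unchanged. If it drops, express less of that guide and confirm that RFP repression is still adequate. If activation is weak only when the repression site is present, even without aTc, suspect leak.

I would not rely on extra dCas9, which is predicted to help only partly and is toxic at high levels. Shortening the sgRNA spacer by four bases is also an incomplete fix, because it can relieve the indirect interference without rescuing a gene that both guides regulate.

The affinity difference is inferred rather than measured, and results vary between labs, so let step 6 tell you how your strain behaves.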